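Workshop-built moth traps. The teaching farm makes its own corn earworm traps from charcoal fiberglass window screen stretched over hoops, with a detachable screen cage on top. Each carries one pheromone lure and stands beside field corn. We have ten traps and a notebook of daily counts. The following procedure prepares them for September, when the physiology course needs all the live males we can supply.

A fresh lure alone is unlikely to get the best from dark screen. Males appear to locate traps partly by brightness against foliage, even at night, so a pale exterior should help.

1. Cover the outside of the body and top cage with white cheesecloth. This is the change that matters most. Yellow is a good substitute, but avoid green, gray and black. Begin with five traps so the others provide a comparison.
2. Secure the two covers separately so the cage still detaches. Keep the entrance and funnel clear, and use the same weave and layer count throughout so traps are comparable.
3. Center the lure in the entrance and choose a spot where leaves will not conceal the trap. An entrance height of 1 to 1.5 meters is customary, though not a proven optimum.
4. Arrange five blocks, each with one covered and one uncovered trap carrying identical lures. Exchange their positions nightly, because some spots receive more moths.
5. Calculate share = trap catch / block total for each night with a catch. This allows for changing moth abundance. Read shares alongside raw counts, since a few moths can produce an extreme share.
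6. Record survival, because the class needs living animals. Cover the remaining traps if the live yield improves.
7. Change cloth when it gets dingy. To choose among fabrics, photograph them together in the same light and rank their grayscale brightness, which roughly approximates what moths see.

Plan on a modest gain until you have counts. On wire cones, the benefit can reach severalfold, but it varies for unknown reasons, and the evidence is limited. Your screen traps may respond differently, and an isolated trap may not show the advantage seen among neighbors. Recalibrate any spray threshold based on uncovered traps, since a higher catch need not mean more moths in the field.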